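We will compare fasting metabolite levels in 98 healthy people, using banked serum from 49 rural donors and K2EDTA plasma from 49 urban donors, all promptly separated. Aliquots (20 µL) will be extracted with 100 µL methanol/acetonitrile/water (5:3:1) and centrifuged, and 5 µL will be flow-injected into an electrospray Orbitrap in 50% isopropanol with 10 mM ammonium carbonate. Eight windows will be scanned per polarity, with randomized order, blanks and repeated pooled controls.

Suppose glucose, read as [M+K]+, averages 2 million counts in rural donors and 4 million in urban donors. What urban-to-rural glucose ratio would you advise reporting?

The [M+K]+ signal depends on the supply of potassium as well as glucose, so it helps to count what each tube contributes. Serum contains roughly 4 to 5 mM potassium. A typical K2EDTA tube holds about 1.8 mg per mL of blood, adding roughly 9 mM potassium to whole blood, or about 15 mM to the plasma, where most of it stays. Your urban samples therefore have around four times as much potassium, while sodium is near 140 mM in both groups.

After your sixfold dilution, I estimate 0.8 mM glucose and 23 mM sodium, with 0.75 mM potassium in rural extracts and about 3 mM in urban ones. With flow injection, these all reach the spray together. Potassium competes with sodium and the carrier's ammonium for glucose and is far from saturating it, so quadrupling potassium should substantially increase its share. A doubling is easily within reach, even with some suppression from EDTA. By comparison, a real doubling would take fasting glucose from about 5 to 10 mM, making your average healthy urban donor diabetic.

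Ordinary differences in ion suppression between donors should be much smaller and largely average out across 49 people. The tube effect does not, because it coincides exactly with group. Randomization, blanks and pooled controls could all look perfect, and you cannot simply divide by the potassium ratio because the response need not be proportional.

I would report no glucose ratio from this ion. The twofold difference is most likely an anticoagulant artefact, and the true ratio is probably near 1, although these counts do not establish it. Remeasure with a hexokinase assay, or add 13C6-glucose before extraction and compare labelled and unlabelled signals for the same adduct. Paired serum and K2EDTA plasma from a few volunteers will show which of your other metabolite comparisons are affected.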